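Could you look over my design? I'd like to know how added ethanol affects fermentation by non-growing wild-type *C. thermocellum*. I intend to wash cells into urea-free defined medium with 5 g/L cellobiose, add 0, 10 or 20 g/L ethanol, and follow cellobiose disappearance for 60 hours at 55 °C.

Stop growth by limiting sulfur, and put the urea back. Without nitrogen, even your ethanol-free bottles will stall at around 24 hours with about half their sugar left, confusing the comparison. Sulfur-limited cells continue fermenting after growth ends, although my preference isn't based on a side-by-side test.

Make the medium without sodium sulfate or sulfide and with 0.01 g/L cysteine, a tenth of normal. Remove oxygen thoroughly, because you'll have little reductant. Wash growing cells anaerobically, start at OD600 0.6 to 0.7, and include sugar-free and complete-medium controls. After roughly one doubling, when OD flattens, add the ethanol and begin timing.

Measure glucose in every sample. Both added ethanol and incubation at 55 °C favor its release, so cellobiose disappearance would overstate fermentation unevenly across your treatments. Subtract half the moles of glucose released from the moles of cellobiose consumed, and base rates and yields on the remainder. Include lactate among your products.

Rates will fall even without added ethanol, so compare your sulfur-limited treatments over matching time intervals.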